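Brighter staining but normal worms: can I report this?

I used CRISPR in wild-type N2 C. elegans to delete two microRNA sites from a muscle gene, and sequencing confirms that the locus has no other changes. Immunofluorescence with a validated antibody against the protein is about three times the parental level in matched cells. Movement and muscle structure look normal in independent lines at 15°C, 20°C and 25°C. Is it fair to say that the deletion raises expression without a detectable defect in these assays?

Yes, that reading is sound. Higher expression with no phenotype can mislead when the deletion is made in a tagged knock-in, because the tag may weaken the protein enough to hide the effect of an excess. In that case, you would repeat the edit in untagged animals. You edited N2, however, and your fluorescence comes from an antibody applied after fixation. The worms you scored already make native protein, so there is no second background to build.

Go ahead with the ordinary comparison of mutant and parent. Subtract background from each staining measurement, divide the mutant mean by the N2 mean, and give the uncertainty across independent preparations. Report movement and muscle scores at each temperature with confidence intervals, so readers can see how large a defect you could have missed.

Keep the wording you proposed, which ties the conclusion to the conditions tested. Calling the sites dispensable would be a broader claim, and would require removing any parallel repressor and comparing against that mutant alone. Your present statement does not depend on that experiment.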